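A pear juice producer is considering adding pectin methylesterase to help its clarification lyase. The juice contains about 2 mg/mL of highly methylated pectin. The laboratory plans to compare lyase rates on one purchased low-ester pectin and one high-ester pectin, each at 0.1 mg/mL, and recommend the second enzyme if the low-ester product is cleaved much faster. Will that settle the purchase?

The usual comparison treats swapping bottles as equivalent to removing esters, but it also swaps molecular weight, which can predict rate more strongly. It further assumes that a dilute ratio holds in juice.

Start from v = Vmax × S/(Km + S). At low S, the ratio between substrates is their ratio of Vmax/Km. At high S, it approaches their ratio of Vmax. If methylation mainly raises Km, a severalfold benefit at 0.1 mg/mL can disappear at 2 mg/mL. If it changes Vmax, a difference persists.

The decision thus requires rates at juice concentration with size accounted for. Measure each pectin's methylation, size, galacturonic acid and acetylation. At juice pH, assay polygalacturonic acid beside intact and sonicated high-ester pectin at both concentrations, confirming that sonication reduced size and preserved methylation. If size matters, one route is regression across about fifteen pectins on those standardized properties plus methylation squared. Then collect curves up to 2 mg/mL on large pectins near 0, 55 and 80% methylation.

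Take the methylesterase forward only if lower methylation still gives a useful gain at 2 mg/mL after allowing for size.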